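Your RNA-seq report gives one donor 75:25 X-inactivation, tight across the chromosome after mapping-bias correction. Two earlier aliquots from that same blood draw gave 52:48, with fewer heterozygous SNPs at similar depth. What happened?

Most likely the 75:25 aliquot contains another person's RNA, so treat that result as unreliable. Where your donor is homozygous and the other person differs, foreign reads create false heterozygous sites with lopsided counts. That explains both the extra SNPs and the apparent skew, and mapping-bias correction would not remove it.

The quickest check is to take autosomal sites that are confidently homozygous in both earlier aliquots and count other alleles in the new one. A consistent minority of foreign alleles means a mixture. Clean but different genotypes mean a sample swap, the next most likely cause. Y-linked expression, such as RPS4Y1 or DDX3Y, would expose a male contributor, though its absence would not exclude a female one.

Also run the identical pipeline on the two autosomes closest in size to the X, since a mixture unbalances them too and skewed inactivation does not. If either gives a folded estimate of 0.60 or more, reject the X ratio however tight it is.

If the genotypes match cleanly, compare intronic, intergenic and duplicate read fractions for a library preparation problem. Genomic DNA can add SNPs, but should pull the ratio towards 50:50.

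For a mixture or swap, compare the unexpected alleles with other samples in that batch to find the source and any other affected libraries. Refitting at only the original heterozygous sites is a useful cross-check, but I'd make any replacement library from an untouched aliquot. Meanwhile, use 52:48, which two aliquots support.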